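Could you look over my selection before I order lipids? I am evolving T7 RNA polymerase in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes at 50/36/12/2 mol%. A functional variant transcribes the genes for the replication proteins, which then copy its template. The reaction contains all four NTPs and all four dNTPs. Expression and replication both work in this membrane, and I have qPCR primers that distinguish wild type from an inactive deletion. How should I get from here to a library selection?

Order your usual lipids. The membrane becomes a concern when the selected enzyme makes a small molecule needed for replication, such as a nucleotide. That product may reach neighboring liposomes and rescue inactive templates, which calls for about 30 mol% cholesterol and a test mixing separately prepared populations.

You supply every nucleotide already. What distinguishes your active variants is the production of long transcripts and proteins, and those stay inside intact liposomes. You can proceed with an ordinary mock selection.

1. Premix wild-type and deletion templates 1:1 and encapsulate them at a concentration where few liposomes receive more than one.
2. Add DNase outside to remove unencapsulated DNA, and incubate replicate samples.
3. Measure each template before and after incubation. Its amplification is A = E^(Ct_start − Ct_end), with E being the qPCR amplification factor per cycle.
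4. Calculate enrichment as A_active/A_inactive. If it is poor, load less DNA, since the templates may be sharing compartments.

Once enrichment and DNA recovery are adequate, start the library. Expect each round to multiply the active-to-inactive ratio by roughly your measured factor.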